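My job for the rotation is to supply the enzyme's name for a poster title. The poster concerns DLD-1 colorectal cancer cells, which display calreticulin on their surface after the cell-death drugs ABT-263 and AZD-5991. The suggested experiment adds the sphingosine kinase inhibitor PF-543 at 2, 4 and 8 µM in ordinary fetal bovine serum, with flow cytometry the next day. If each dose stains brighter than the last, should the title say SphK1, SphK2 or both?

Those doses can't decide it. PF-543 blocks SphK1 at nanomolar concentrations but also SphK2 at micromolar ones. With these cells and drugs in delipidated (lipid-stripped) serum, just 100 nM lifts surface calreticulin by roughly 40%, probably through SphK1 alone. Writing "both" would overlook that.

I'll compare vehicle, 100 nM and a 5 µM positive control in 5% ordinary and 5% delipidated serum from one lot. Each gets 20–24 hours with and without the death drugs, dosed for similar, submaximal staining. Within each serum, I'll divide the drugs-plus-inhibitor signal by the drugs-only signal. Then I'll knock down each isoform, since losing the real target should mimic PF-543 and leave it little to add.

My benchmate asks, "Can you count on stripped serum, and what if the low dose does nothing?"

The effect holds in stripped serum for this system, though whether stripping is necessary is unsettled. If ordinary serum works, I'll keep it. If neither works, I'll check the positive control and verify SphK1 inhibition before considering SphK2 or off-target effects. The title gets its enzyme after the knockdowns.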